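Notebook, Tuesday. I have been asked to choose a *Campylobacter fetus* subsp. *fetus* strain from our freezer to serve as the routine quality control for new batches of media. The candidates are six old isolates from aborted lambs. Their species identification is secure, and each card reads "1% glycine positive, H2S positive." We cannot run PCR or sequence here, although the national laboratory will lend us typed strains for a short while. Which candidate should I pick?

Sheep abortion makes *fetus* likely, but what do the cards actually prove? Subsp. *venerealis* can cope with glycine up to 1.1%, and its intermedius biovar produces H2S, so it could have earned an identical card. If I adopted one by mistake, we would judge every future batch against the wrong organism. I need to see growth above 1.1%.

First, I will make agar at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine. That means 0, 10, 11, 12, 13 and 15 g per finished liter. The blood has to be part of that liter, since adding it on top would dilute the glycine enough to blur neighboring levels.

Second, I will adjust each culture to McFarland 1, inoculate two plates per level, and give them about three days at 36–37°C in a microaerobic jar.

Third, I will put the borrowed, genetically typed *fetus*, classical *venerealis* and intermedius through the same run. There is not much evidence behind the cutoff, and my choice of levels is unvalidated, so this is my check that they work here. I need all three growing without glycine and just the *fetus* growing past 1.1%. Otherwise I will troubleshoot and start again.

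Fourth, I will write down the last level where each candidate clearly grows, then test selenite reduction and redo H2S in cysteine medium. I will skip 42.5°C, as growth there is too erratic to help.

Finally, I will shortlist only isolates that reach at least 1.2% and are positive in both reactions. One that stops earlier is presumptive intermedius if both are positive, or classical *venerealis* if both are negative, and goes away for confirmation. Faint growth or any other pattern earns a repeat.

The new cards will list every concentration tried and say "presumptive." Since so much will rest on my chosen strain, I will ask for it to be genotyped too.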